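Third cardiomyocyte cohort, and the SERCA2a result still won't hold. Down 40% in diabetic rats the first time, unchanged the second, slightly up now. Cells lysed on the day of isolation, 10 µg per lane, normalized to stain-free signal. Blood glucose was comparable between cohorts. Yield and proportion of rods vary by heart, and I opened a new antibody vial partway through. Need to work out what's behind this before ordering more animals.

My leading suspect is the variable quality of the isolations. Rounded, dying cells still contribute protein while their SERCA2a may be degraded, so whichever group isolates worse would read low. Poor yields could also hide a real decrease if the sickest diabetic cells are lost. I'll first plot SERCA2a against rod percentage and yield for every heart, marking cohort and antibody vial.

The stain-free images need another look too. Any BSA or serum carried over from the stopping buffer counts toward both the 10 µg and the lane total. If there's a variable band near 66 kDa, I'll requantify without it.

The deciding experiment is to rerun saved lysates from all three cohorts together, with groups balanced across gels, one antibody vial, and a pooled dilution series from 1 to 10 µg. SERCA2a is so abundant that 10 µg may saturate the signal. It also aggregates when boiled, so I'll warm samples at 37°C for 30 minutes. If the cohorts now agree, the blotting was responsible, and comparing vials on duplicate strips will show whether the antibody contributed. If they still disagree, the difference lies in the preps or the animals.

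Comparable glucose doesn't guarantee comparable cardiomyopathy, so I'll also check diabetes duration, age, weight loss and any functional data. Frozen ventricle, if I have some, would bypass isolation altogether. And I should compare confidence intervals, because three small cohorts could be scattering around a modest effect that the first one overestimated.

No new animals until that's done. If another cohort is justified, I'll size it from the pooled variance, isolate control and diabetic hearts on the same days, and tie off and freeze a piece of ventricle before digestion. Cells will be gravity-settled, washed in protein-free buffer and held to a preset cutoff of about 70% rods, with exclusions recorded by group.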